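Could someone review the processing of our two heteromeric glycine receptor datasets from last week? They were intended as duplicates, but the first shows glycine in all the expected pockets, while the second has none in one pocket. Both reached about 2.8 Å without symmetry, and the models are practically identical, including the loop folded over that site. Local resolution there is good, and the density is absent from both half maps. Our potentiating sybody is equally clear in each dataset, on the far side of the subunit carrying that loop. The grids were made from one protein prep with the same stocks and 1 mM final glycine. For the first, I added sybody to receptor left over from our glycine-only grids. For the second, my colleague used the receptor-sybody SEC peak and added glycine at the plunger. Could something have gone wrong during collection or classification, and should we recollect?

Your processing is probably fine, and I wouldn't recollect from the same grids. The samples differ in order of addition: assuming the leftover receptor already contained glycine, the first saw glycine before sybody, while the second saw sybody first and glycine only briefly. Most likely, the sybody holds that loop shut allosterically, retaining glycine in the first sample and keeping it out in the second. A collection or classification fault is unlikely to erase one ligand from both half maps while leaving its pocket sharp.

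Confirm the leftover tube's contents and your colleague's timing. Then split one prep three ways, all at 1 mM glycine: glycine for ten minutes before sybody, the SEC complex with glycine at the plunger, and that complex with glycine for several hours. If the long soak fills the site, entry is simply slow. If only glycine first works, the pocket is effectively locked. Should neither work, revisit how the first sample was made.

For a cheap processing check, refine both datasets against the same low-pass filtered reference, verify the subunit register using glycans, and classify around the pocket without alignment.

Keep the datasets separate, using the first as your fully occupied structure and modelling the second with that site empty. For future fully bound preps, add glycine first and include it in the SEC buffer.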